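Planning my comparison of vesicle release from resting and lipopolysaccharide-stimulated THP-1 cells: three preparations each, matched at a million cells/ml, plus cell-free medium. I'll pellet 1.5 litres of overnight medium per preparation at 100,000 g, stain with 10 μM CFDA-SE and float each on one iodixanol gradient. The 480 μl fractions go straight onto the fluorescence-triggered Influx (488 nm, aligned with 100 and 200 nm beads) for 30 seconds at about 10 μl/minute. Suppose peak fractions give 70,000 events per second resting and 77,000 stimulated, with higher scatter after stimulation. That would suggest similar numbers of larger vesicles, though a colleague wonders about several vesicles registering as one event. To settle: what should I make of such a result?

An event rate measures concentration only while particles arrive far enough apart to be recorded separately. At 70,000 events per second, the average interval is about 14 microseconds. Transit and pulse processing take roughly a few microseconds, so a substantial share of arrivals would already overlap or be missed. Vesicles too dim to trigger alone add further fluorescence and scatter.

The preparation suggests that crowding could be much worse than this. At 10 μl/minute, the observed rate corresponds to about 4 × 10⁸ events/ml, or 2 × 10⁸ in the entire peak fraction. That fraction comes from 1.5 × 10⁹ cells, giving only about 0.13 events per cell overnight. Recovery and detection are incomplete, but even ten detectable vesicles per cell in that fraction would send about five million through the laser each second. The colleague's concern is therefore large enough to change the interpretation. Near the counting ceiling, a severalfold increase in vesicles barely raises the event rate, while each event contains more vesicles and scatters more light. That reproduces both observations without any change in size.

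Free dye could also generate background, but flotation should leave most of it behind, and the processed medium control will show what remains. A clean control would not exclude coincidence in the samples.

The result should not be read as similar numbers of larger vesicles. The likelier explanation is saturated counting, with more vesicles after stimulation, although the size of that increase cannot be recovered from these readings. Run serial dilutions of the peak fractions, starting around tenfold and extending to a thousandfold or beyond, with unchanged settings. Use the range, probably below roughly 10,000 events per second, where halving concentration halves the background-corrected rate while median fluorescence and scatter stay constant. Compare dilution-corrected counts there. Only a scatter difference that survives dilution supports a change in vesicle size or refractive index.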